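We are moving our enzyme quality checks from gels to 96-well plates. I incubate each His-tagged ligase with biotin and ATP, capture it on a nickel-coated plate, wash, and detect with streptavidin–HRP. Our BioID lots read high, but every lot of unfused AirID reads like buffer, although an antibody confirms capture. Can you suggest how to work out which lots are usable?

The usual shortcut treats biotin on the enzyme as proof of activity, but it fails for unfused AirID, which does not detectably label itself even when active. It suits BioID and TurboID. Your wells retain only the ligase, so good and dead AirID lots look alike. Capture a substrate instead.

1. Incubate equal amounts of each lot with biotin, ATP and unbiotinylated GST–AviTag.
2. Include a no-enzyme reaction to measure biotin already on the substrate.
3. Capture on anti-GST plates, wash away enzyme and free biotin, and detect as before.
4. Subtract the no-enzyme reading. A clear increase establishes catalysis. If there is none, check the biotin and ATP before blaming the lot.

To establish proximity labelling, use an AirID–bait fusion and a known partner, with unfused AirID and a non-interacting protein as controls. Fusions can become labelled themselves, so separate the partner from the fusion before reading it.

The expectation of no self-labelling rests on limited immunoblot evidence. Keep a few enzyme-only nickel wells to see whether your reader ever detects traces.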